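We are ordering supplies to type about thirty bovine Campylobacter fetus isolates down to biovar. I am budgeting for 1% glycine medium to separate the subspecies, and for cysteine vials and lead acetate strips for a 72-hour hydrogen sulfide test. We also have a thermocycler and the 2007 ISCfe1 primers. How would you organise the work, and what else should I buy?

Above all, reserve five days of incubator space. A 72-hour negative does not establish biovar venerealis, because some intermedius isolates blacken the strip later. Rereading negatives on day five catches most of those missed.

Begin with identification, accepting only isolates that carry both nahE and ISCfe1. Glycine tolerance passes off some subsp. venerealis as subsp. fetus. I prefer ISC2 primers for ISCfe1, since computer predictions suggest that the 2007 pair misses some strains, although that gap may not show at the bench. If you use up your old stock, retest any nahE-positive, ISCfe1-negative isolate with ISC2.

Next set up the strips, with an uninoculated vial and a reference strain of each biovar kept for the full period. Trust the run if only the intermedius control, a known sulfide producer, blackens. Otherwise check reagents and purity.

Call positive isolates intermedius, and put day-five negatives through L-cysteine transporter PCR. A 310 bp band means venerealis, while 714 bp points to intermedius and should be reported with the strip result.

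Spend the glycine money on nahE, ISC2 and transporter primers.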